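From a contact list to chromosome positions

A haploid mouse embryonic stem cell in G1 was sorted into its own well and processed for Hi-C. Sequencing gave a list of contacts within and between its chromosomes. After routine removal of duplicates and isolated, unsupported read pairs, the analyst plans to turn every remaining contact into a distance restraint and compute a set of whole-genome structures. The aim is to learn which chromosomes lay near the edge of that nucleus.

Let c equal 1 when two loci touch in a cell and 0 otherwise. Pooling N cells estimates p = Σc/N, so about S × p of S structures should carry that contact. Thresholding p can then erase the many uncommon interchromosomal contacts that jointly determine radial positions.

Here N = 1, so p = c. Every genuine observed contact has p = 1 and belongs in every structure, leaving no low-probability class to rescue. Therefore, apply all the filtered contacts as planned, optimize from several random starts, and report the positions on which the solutions agree.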